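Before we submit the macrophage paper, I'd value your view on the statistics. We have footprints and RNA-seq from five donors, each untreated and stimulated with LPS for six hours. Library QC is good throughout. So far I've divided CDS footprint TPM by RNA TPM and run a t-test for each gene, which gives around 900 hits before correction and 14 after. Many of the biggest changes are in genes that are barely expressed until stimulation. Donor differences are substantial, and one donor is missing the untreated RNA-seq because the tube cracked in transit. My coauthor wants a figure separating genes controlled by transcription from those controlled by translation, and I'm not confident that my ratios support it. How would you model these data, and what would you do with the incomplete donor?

I'd model raw CDS counts in edgeR's quasi-likelihood framework, because TPM ratios become unstable at low expression. Include assay, treatment, their interaction and assay-specific donor effects, with TMM normalisation. The interaction tests for changed translation efficiency.

Keep the incomplete donor without imputing. Their footprint pair is informative, although their lone RNA sample adds nothing to the LPS estimate. Confirm the results using the four complete donors.

Require adequate RNA counts in both conditions, say 20 in most donors, and report genes that start near zero as induced, with efficiency change not estimable.

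For the figure, plot RNA against footprint log fold changes, coloured as RNA-driven, translational, both or buffered at 5% FDR. Say "RNA abundance" rather than "transcription", and remember that a nonsignificant interaction doesn't exclude translational control.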